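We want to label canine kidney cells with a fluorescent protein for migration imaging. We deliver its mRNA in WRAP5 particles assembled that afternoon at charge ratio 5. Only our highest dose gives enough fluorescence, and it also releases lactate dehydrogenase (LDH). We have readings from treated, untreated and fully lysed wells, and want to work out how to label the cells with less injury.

Test particles stored already mixed at 4 °C for a month. Expression requires delivered mRNA, whereas leakage probably comes from free peptide. If storage depletes that free pool, an untested explanation, then identical recipes can differ in toxicity, and always mixing fresh misses the gentler option. LDH readings combine background with injury, so subtracting background and scaling to complete lysis gives percent toxicity: 100 × (treated − untreated) ÷ (fully lysed − untreated). Evidence comes only from HeLa cells, so compare aged and fresh particles on one plate. Choose aged particles if leakage falls and fluorescence remains adequate.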